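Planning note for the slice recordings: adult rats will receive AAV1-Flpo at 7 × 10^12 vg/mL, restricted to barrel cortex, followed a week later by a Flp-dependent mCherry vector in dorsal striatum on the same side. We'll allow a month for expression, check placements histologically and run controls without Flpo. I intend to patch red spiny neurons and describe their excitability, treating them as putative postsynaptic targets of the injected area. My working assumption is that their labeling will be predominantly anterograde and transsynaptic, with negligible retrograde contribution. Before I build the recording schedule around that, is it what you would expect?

AAV1 carrying a recombinase can pass from infected neurons to their postsynaptic partners, but it also travels retrogradely from axon terminals. Interpreting the label as anterograde therefore depends on the recorded cells not projecting to the injection site. That condition fails for reciprocal connections such as those between cortex and thalamus. It holds here, since barrel cortex projects strongly to dorsolateral striatum, whereas spiny neurons send their axons to the pallidum, entopeduncular nucleus and substantia nigra. They have no terminals in barrel cortex to take up the virus.

Direct spread of the Flpo vector into underlying striatum would bypass the synapse, but the injection is specified as restricted to cortex and placements will be checked. Recombinase-independent mCherry expression is covered by the controls without Flpo. The reporter vector might itself travel back to cortex and label Flpo-positive neurons there, but their red axons would not be mistaken for spiny cell bodies under the pipette. Transfer through striatal collaterals of neurons that project to barrel cortex is conceivable, although it requires two inefficient steps and should be minor beside the direct route.

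That leaves efficiency. Transsynaptic spread depends strongly on titer, and this dose is somewhat below the roughly 10^13 vg/mL commonly used, so labeling may be modest. This would affect the number of cells available per slice without making their labeling retrograde. A month should be adequate for expression, and calling the cells putative targets appropriately allows for the lack of a direct connectivity test.

Yes, predominantly anterograde transsynaptic labeling with negligible retrograde contribution is the expected result, and the anatomy supports it with high confidence. The recordings can be scheduled as planned.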